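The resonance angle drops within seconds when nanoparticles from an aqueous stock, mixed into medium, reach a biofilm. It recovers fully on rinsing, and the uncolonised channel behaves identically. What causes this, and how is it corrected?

This is almost certainly a bulk refractive index mismatch. Your aqueous stock dilutes the medium, lowering its index and therefore the resonance angle. The speed, full recovery and identical response without biofilm all point to the liquid changing. For scale, adding 10% water to a medium whose index is 0.003 above water's lowers the angle by a few hundredths of a degree.

The simplest fix is to match the liquids. If the dose is one part stock to nine parts medium, use one part particle-free stock liquid to nine parts medium for the baseline and rinse. Filtrate or supernatant is better than water because it includes any stabilisers. Keep that fraction constant across doses, use one batch of medium at one temperature, and let the biofilm settle in it first. Alternatively, exchange the particles into medium, provided DLS shows that they stay dispersed.

To confirm the cause, run ordinary medium and inject the particle-free mixture. It should reproduce the drop.

For existing data, align the injection times and subtract the uncolonised channel, or use the total internal reflection angle to correct for the bulk change if you have full scans. Expect little to remain, since full recovery suggests no detectable retention near the gold. The resonance only senses the lowest few hundred nanometres, so check by confocal microscopy for particles held higher up.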